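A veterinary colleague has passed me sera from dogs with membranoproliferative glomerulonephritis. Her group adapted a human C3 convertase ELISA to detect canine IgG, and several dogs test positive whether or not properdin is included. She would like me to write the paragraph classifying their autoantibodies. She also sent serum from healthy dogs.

I must measure convertase stabilization with properdin active and with it blocked before naming any subtype. In human serum, antibodies that work only under blockade often still give a positive ELISA with added properdin. Her plates could therefore reflect either inhibited or independent antibodies.

I can't assume that the human reagents transfer, so I'll verify that our C5 and properdin inhibitors work in dog serum. Then I'll combine each sample with an equal volume of healthy dog serum, build convertases on rabbit red cells with C5 blocked, and develop lysis afterward. Each arm gets read when its own control has decayed to background, as a ratio to the matching canine pool. Positive will mean more than three standard deviations above the healthy dogs' mean, after checking for outliers.

Dogs positive in both arms get called independent. Those positive only under properdin blockade are inhibited, and the reverse pattern is dependent. I'll check these calls with purified immunoglobulin and a properdin dose series in her ELISA, without borrowing human values for half-maximal inhibition.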